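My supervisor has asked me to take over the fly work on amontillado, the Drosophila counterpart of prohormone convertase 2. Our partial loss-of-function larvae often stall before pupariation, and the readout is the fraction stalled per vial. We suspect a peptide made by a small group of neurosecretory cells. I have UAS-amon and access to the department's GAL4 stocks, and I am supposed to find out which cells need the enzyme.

The standard move is to restore the gene in the peptide cells and declare them the site of action if larvae recover. The flaw is that enzyme supplied elsewhere might work too. In C. elegans, convertases sometimes rescue from tissues without detectable substrate, conceivably by secretion, and gut can match or beat neurons for insulin-dependent dauer formation.

I can't assume that for flies. The worm evidence is slim and inconsistent between labs, with other traits rescued only from particular neurons, and the reason is unknown. I'll have to test it here.

After mapping enzyme and peptide separately, I'll drive amon in the peptide cells, in other cells that normally express it, and in a tissue that doesn't. Siblings without the rescue transgene will be my controls. For each driver, I'll divide the drop in stalling by the gap between mutant and normal larvae, and check expression before comparing drivers.

My conclusion will rest mainly on removing endogenous amon from each native population and verifying the loss. If removal from the peptide cells stalls development, I can say they need it, however many other drivers rescue.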